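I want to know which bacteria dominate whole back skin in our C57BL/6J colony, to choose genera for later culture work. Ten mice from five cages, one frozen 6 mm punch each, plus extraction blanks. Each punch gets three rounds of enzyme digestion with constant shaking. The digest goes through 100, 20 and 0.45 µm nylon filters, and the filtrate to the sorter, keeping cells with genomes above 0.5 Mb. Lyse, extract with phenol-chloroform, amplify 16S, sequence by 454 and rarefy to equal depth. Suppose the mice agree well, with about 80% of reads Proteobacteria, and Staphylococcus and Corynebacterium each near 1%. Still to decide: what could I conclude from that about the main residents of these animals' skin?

The step that matters most here is the last filter. The 100 and 20 µm meshes pass free bacteria, but 0.45 µm is a pore size routinely used to collect bacteria from water. Staphylococci are roughly 0.5 to 1.5 µm across and grow in clusters, while corynebacteria are rigid rods that tend to clump. Nearly all of both would stay on the membrane, along with anything still attached to hair or squames. A population that was half Staphylococcus would need only about a hundredfold relative depletion to read as 1%, and this filter could easily exceed that. Sorting cannot recover those cells, and rarefying cannot correct for their loss.

That leaves very little to sequence, which raises a second problem. Most ordinary Proteobacteria would also be retained, so your 80% could represent a few unusually slender cells, or DNA from the enzymes, sheath fluid and extraction reagents, where Proteobacteria are common contaminants. Agreement across five cages would not distinguish these from true residents, because every sample shares the same filter and reagents. Your blanks will reveal extraction contaminants, but will miss those from digestion and sorting unless they went through those steps too.

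You could therefore conclude only that Proteobacteria dominate the amplifiable DNA in the sorted filtrate. The result would not show that they dominate the skin, or that Staphylococcus and Corynebacterium are rare, and I would not choose genera from it. Instead, extract whole punches with bead beating, omitting the filters and sorter, and run full-process blanks and 16S qPCR alongside. If you still have the 0.45 µm membranes, extract them and compare them with the filtrates, where I would expect far fewer bacteria. Plating fresh skin homogenate, including on lipid-supplemented medium for corynebacteria, would also show directly what you can culture.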